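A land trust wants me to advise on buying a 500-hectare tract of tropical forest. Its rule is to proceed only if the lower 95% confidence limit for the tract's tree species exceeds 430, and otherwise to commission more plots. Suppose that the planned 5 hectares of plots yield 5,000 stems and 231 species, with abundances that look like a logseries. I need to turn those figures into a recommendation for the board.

The decision rests on the lower limit, so the standard error matters as much as the estimate.

Solving s = α ln(1 + n/α) with s = 231 and n = 5,000 gives α ≈ 50. With areas a = 5 and A = 500, I have ω = aα/n ≈ 0.05 and S = α ln(1 + A/ω) ≈ 461.

Fisher's variance would be near α ln 2, making the standard error about 6 and the lower limit about 449. That looks like a comfortable yes. But a rich forest extrapolated from 1% of its area has around three to five times that error, however well the logseries applies.

The area-based variance is the one that delivers about 95% coverage under the model. It uses U = S − s ≈ 230, x = a/(a + ω) ≈ 0.990 and X = A/(A + ω) ≈ 1.000:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 520.

The standard error is now about 23, and S − 1.96√Var(S) is about 416, which misses the threshold. Even this limit assumes a logseries across the tract, and lognormal or geometric abundances could leave the estimate much too high.

On these figures, I would tell the board that its rule is not met and that it should commission more plots.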